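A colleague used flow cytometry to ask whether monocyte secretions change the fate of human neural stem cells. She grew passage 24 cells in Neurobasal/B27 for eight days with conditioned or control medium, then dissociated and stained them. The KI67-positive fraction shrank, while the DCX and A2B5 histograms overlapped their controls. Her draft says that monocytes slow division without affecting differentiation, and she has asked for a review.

The claim about differentiation is premature. Neurobasal/B27 can hide that response while KI67 still falls, and prolonged passaging can erase the A2B5 rise. Both problems arise in culture, so regating cannot fix them. She should repeat the assay with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27, running Neurobasal/B27 alongside with the same conditioned batch. Each base needs matched cell-free controls and a known differentiation inducer. Evidence for masking comes from one line, so this checks hers. Meanwhile, her draft should name the medium and passage and acknowledge possible masking.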